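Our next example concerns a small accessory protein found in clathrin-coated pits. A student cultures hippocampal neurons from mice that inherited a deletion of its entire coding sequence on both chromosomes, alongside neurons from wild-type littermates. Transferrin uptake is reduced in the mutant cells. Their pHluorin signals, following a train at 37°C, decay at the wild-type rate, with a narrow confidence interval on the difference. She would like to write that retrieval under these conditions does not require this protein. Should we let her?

First, recall when that sort of sentence gets people into trouble. You remove a protein gradually, your positive control fails, and you assume that you have removed enough. With clathrin itself, a quarter of the usual supply is too little for most transferrin uptake but can keep vesicle retrieval going almost normally. Get down to about an eighth and retrieval collapses, even in a warm bath. So after a knockdown, or in the days following Cre delivery, you plot each process against the protein actually left. Not every lab finds the same dependence, and you should check that curve in your own system.

Now, how much protein could be left in her neurons? They have never had the gene. There is no old supply decaying and no lower level to reach, so a depletion series has nothing to reveal.

She should go ahead with the usual comparison. She normalizes each trace to its rise above baseline, compares initial decay slopes across independent cultures, and reports the difference with its interval. And yes, she may write that these neurons do not require the protein for retrieval under those conditions.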